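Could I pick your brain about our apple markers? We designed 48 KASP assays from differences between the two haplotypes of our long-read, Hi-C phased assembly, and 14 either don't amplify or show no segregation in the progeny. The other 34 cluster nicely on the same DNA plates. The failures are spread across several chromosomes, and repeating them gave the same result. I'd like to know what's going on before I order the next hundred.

My best bet is that those 14 were designed on differences that aren't clean, single-copy SNPs. With 34 working on the same plates and the failures repeating, your DNA and chemistry are fine. There are three likely causes.

1. The primers may bind more than one locus. Apple's whole-genome duplication and repeats make this common, and the progeny then sit in one cluster, often looking heterozygous. Search the primers against both haplotypes with settings for short sequences, and keep only assays with one predicted product in each.

2. Some SNPs may be assembly errors, particularly if the reads were CLR or older Nanopore. The parent and progeny will then all look homozygous. Require both alleles in the mapped reads, ideally Illumina or HiFi, at about 30 to 70% each and normal total depth. Avoid homopolymers and nearby indels.

3. Variants may lie under the primers, including ones from the other parent that your assembly can't show. These cause weak amplification or allele dropout, which can hide segregation. Move the common primer or design on the opposite strand. Complete failure can also reflect poor primer design, so check for hairpins and extreme GC content.

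Hi-C phase switches wouldn't explain this, since a real SNP segregates whichever haplotype it was assigned to.

To tell these apart quickly, view the 14 sites in IGV alongside a few successes, and run both parents with the failed assays. Excess depth suggests paralogues, a missing allele suggests an assembly error, and crowded flanks suggest primer mismatch. Sanger sequence any that remain unexplained in both parents.

Before ordering, I'd get 20 to 30× short reads from each parent. Choose SNPs that are heterozygous in your assembled parent and homozygous in the other, with about 50 clean bases on each side. Check that these filters reject most of your failures while keeping the successes, then trial 24 assays. If sequencing isn't practical, start from validated SNPs on the apple 20K or 480K arrays.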